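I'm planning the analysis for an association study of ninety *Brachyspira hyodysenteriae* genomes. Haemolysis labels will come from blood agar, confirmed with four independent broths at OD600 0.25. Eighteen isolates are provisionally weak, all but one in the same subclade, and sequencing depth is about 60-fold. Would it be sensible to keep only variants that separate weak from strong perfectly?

Your filter depends on labels confirmed by sampling every strain at the same stage. A uniform rule can pick the losers when candidates show their best under different rules. When recorded and simulated brain cells are compared, choosing high-activity moments or random ones can reverse which gives the clearer pattern, probably because high activity means different things in each.

Your sampling rule is the harvest density. If it puts even one capable isolate in the weak group, carrying the variants typical of strong strains, perfect separation will discard markers that you wanted.

So settle the labels first. For reasons still unknown, an isolate can be weak on agar and at 0.25 but fully haemolytic near 0.55, and replication won't reveal it. Retest all eighteen at 0.55 with density-matched strong and weak controls, beginning with the outlier and a subclade member. Relabel on measured lysis alone, flagging any that catch up as strong but density dependent. Then run your filter with and without the flagged isolates, keeping in the weak group only those clearly low at both densities.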